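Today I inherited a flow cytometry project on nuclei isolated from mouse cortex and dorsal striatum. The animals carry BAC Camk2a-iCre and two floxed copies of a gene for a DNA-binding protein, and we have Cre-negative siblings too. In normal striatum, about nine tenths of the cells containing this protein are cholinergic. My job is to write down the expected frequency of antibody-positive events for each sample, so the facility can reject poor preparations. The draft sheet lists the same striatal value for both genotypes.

I should set a much lower expectation for mutant striatum, or the facility will discard good samples. This Cre line reaches around 80% of cholinergic interneurons there, as well as projection neurons. They make up under 2% of striatal neurons, so their recombination is easily overlooked.

The mutant-to-control ratio should be about 1 − f × r. Here f is the share of protein-positive cells that stain for choline acetyltransferase (ChAT) in controls, and r is the share of ChAT cells labeled in a Cre reporter cross. Provisionally, 1 − 0.9 × 0.8 gives 0.28. That assumes the other expressing cells escape deletion and the old protein has cleared.

The evidence for r is narrow, covering rostral dorsal striatum in young mice, so I will measure it in our colony. Our locus may also recombine more or less readily than the reporter, which makes this estimate unsuitable as a rejection threshold.

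Finally, this cytometry stain cannot distinguish a missing protein from a missing cell. I will reserve hemispheres for sectioning and compare ChAT cell density between siblings. Unchanged density would mean the interneurons survived.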